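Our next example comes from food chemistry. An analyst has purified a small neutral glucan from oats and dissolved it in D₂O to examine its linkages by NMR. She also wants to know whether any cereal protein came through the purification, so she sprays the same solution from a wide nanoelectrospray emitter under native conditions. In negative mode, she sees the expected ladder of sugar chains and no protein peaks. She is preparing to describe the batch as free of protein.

She should dissolve another portion in H₂O and repeat the measurement at the same concentration and emitter size. Heavy water can make a contaminated sample look clean. It can suppress protein anions almost completely, apparently by distributing them among many sodium adducts, while neutral polysaccharides remain visible. Extremely acidic proteins may escape, but moderate acidity is no protection.

For both solvents, she should collect replicate spectra in both polarities, switching on the same emitter without retuning. For any protein found, she calculates the strongest peak's signal-to-noise in H₂O divided by that in D₂O. Isotope broadening can account for a modest loss in either polarity. A much steeper loss in negative mode, together with extra sodium adducts, points to suppression. Intermediate D₂O fractions let her see those adducts before the peaks disappear.

If she must use the NMR solution, an opening near 1 µm, added ammonium acetate or roughly 100 V of in-source activation, depending on her instrument, may restore part of the signal. The evidence spans only a few substances, so she should test a protein spike and confirm purity with an independent assay.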